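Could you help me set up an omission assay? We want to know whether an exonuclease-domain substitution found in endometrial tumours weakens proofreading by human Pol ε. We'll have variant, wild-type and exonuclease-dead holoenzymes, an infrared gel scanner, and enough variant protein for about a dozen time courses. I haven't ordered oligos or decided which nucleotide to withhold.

Choosing what to withhold also chooses the mistake that the enzyme must make. A test of error removal is informative only when the normal enzyme removes that mistake. Otherwise your healthy reference already behaves like a defective one.

For Pol ε, the choice to be wary of is dGTP. Without it, and with the others at 200 µM, wild type can get through a template C about as well as exonuclease-dead enzyme. It mostly incorporates A, which may be poorly proofread, though nobody has established the mechanism. A real defect in your variant could then appear harmless. Experience varies between labs, so try a C template with your two controls to see.

For the variant itself, order templates with a single A, G or T in the copied region, and withhold dTTP, dCTP or dATP respectively. Use 200 µM of each remaining nucleotide, because physiological levels can erase the difference between the controls. Match polymerase activities, add DNA in several-hundredfold excess to limit rebinding, and sample at one, two, three and four minutes at 37 °C. Once the controls separate, compare the variant's percent bypass with both.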